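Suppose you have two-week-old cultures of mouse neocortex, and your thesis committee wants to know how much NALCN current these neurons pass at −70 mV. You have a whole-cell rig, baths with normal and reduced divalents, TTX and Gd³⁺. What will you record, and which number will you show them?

Record from −100 to −50 mV in TTX, taking low minus normal divalents and subtracting the same difference in Gd³⁺. Rest alone misleads, because this response reverses near −60 mV, whereas NALCN reverses near zero.

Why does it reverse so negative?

An outward current may mask NALCN, but neither component has been identified.

If your response is mixed like this, multiply its −100 mV value by 0.7, the driving-force ratio. That assumes pure, ohmic NALCN, so the truth could be higher or lower. Check that conductance plateaus at the most negative steps, confirm by knockout, and show both measured and scaled values.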